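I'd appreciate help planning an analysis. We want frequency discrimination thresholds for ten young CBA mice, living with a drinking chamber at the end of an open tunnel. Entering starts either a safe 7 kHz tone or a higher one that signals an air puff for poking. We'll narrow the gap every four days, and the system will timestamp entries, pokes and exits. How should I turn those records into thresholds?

People will ask about early hearing loss, but young CBA mice are a standard choice precisely because they hear well.

I would think harder about the denominator, since your apparatus records an event whatever the reason behind it. Whenever components that respond differently share one readout, a strong response in one can look feeble. Pharmacologists meet this with receptors that both raise and lower the same cellular messenger, and seem silent until the pathways are separated.

Your mixture is of mice coming to drink and mice popping in, probably without meaning to. The latter rarely poke under either tone. Calling that withholding inflates false alarms and compresses d′, so you would conclude that the animals need a larger frequency gap than they do.

Start by plotting safe-visit durations with and without pokes, preferably before conditioning. Look for a narrow pokeless peak, perhaps at one to three seconds, apart from the broad drinking peak. If it's there, choose a cutoff covering it and remove those visits regardless of tone or response. Calculate each withholding rate as (pokeless visits + 0.5)/(visits + 1), and find where d′ crosses 1.

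Some rapid exits are reactions to the tone, so distrust the filter if hits collapse. Try neighbouring cutoffs, and publish thresholds both with and without exclusion.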